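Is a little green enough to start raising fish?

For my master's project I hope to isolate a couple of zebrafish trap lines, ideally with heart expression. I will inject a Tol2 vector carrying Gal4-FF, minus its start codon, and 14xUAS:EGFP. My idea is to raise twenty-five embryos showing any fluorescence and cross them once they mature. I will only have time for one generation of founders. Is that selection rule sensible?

Best answer: Some green can still end in zero lines. Gal4-FF yields at most a third as many as Gal4-VP16 in this trap, most plausibly because it barely turns on the reporter. Despite VP16's toxic reputation, its bright lines can make normal-looking larvae.

Sequence your plasmid, then inject it beside a VP16 version, each with and without transposase. Image on day three at identical settings. If the no-transposase controls glow, fix that first. If FF matches VP16, it is worth piloting. If it is clearly dimmer, as expected, raise the brightest Gal4-VP16 embryos instead.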